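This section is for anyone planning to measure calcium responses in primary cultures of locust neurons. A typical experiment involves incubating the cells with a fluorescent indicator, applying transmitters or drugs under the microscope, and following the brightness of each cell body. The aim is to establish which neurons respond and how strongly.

1. **Choose Cal-520 AM first.** In practice, several common acetoxymethyl ester dyes give little usable cytosolic signal in cultured migratory locust neurons, thoracic cultures included. A protocol imported from another insect can make working neurons seem unresponsive. We recommend Cal-520 on the strength of successful use, rather than a matched ranking of dyes.

2. **Check your preparation.** The recipe is established for antennal lobe neurons from fifth instar Locusta migratoria after seven or more days in culture. For fresh cultures, adult or thoracic neurons, intact tissue, another locust species or another dye, complete steps 6 and 7 before collecting data.

3. **Wash for 10 minutes.** Use L15 with 10 mM HEPES at pH 7.3 to clear away the growth medium.

4. **Load for 90 minutes at 30 °C.** Use 8 µM Cal-520 AM in the wash medium. These conditions give clear responses to cholinergic agonists.

5. **End every recording with 5 µM calcimycin in calcium-containing medium.** The ionophore admits calcium independently of receptors, so a clear rise shows that the dye reports calcium. It does not show that small transients are visible. Without that rise, leave a flat trace uninterpreted.

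6. **Test any departure on matched samples.** Load one with your candidate dye, one with Cal-520 and one with nothing. Wait a normal session length, because the signal must last through an experiment. Apply vehicle, a stimulus such as 10 µM carbachol, and calcimycin, in that order. A dye passes when its fluorescence is diffuse and both responses stand clearly above vehicle and unloaded controls. A failure here does not reveal its own cause.

7. **Act on the result.** If both dyes fail, review loading, cell health, reagents and optics. Keep your candidate if it passes and shows about as many responding cells as Cal-520, since a dye that misses cells would bias your counts. Otherwise, proceed with Cal-520 once it has passed.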